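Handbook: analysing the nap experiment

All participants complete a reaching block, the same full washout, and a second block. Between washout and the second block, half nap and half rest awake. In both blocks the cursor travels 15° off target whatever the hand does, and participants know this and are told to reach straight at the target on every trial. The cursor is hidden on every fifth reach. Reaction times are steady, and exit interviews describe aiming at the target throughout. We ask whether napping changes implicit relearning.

The natural first analysis is to compare the groups' hidden-cursor reaches, and here it is sound. Such trials become misleading when people aim away from the target during training and must briefly abandon that plan. Some aiming can survive the switch, and quick recall on reexposure makes it look like implicit savings. Our participants cannot steer the cursor and hold the same goal on every reach, so they have no strategy to abandon.

1. Subtract each person's baseline hand angle at each target, so that habitual directional errors are not counted as learning.
2. Average the hidden-cursor reaches within the planned early and late windows. Choosing windows afterward would favour chance differences.
3. Calculate each person's change from the first block to the second, which accounts for individual differences in adaptation.
4. Compare that change between groups with a two-sided test, since a nap could move it either way.
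5. Report the group difference as the effect of napping on recalibration. Washout feedback can reduce later adaptation, but both groups received the same washout.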